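Show someone a beach photograph, and later a slightly different one. She calls the second "new", and the memory test credits her with spotting the change. But she would say the same if the first had never come to mind. Pictures that are harder to recall can therefore seem better discriminated.

Notice the general problem. Two routes lead to one score, and a group that often takes the unintended route looks good at the intended one. Now take that to the microscope.

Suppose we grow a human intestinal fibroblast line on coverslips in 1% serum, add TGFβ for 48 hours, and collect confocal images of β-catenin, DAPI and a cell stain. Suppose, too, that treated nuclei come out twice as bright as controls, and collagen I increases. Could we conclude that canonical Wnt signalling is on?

The bright nucleus is our answer of "new". Preferential entry into the nucleus corresponds to spotting the change, and having more protein everywhere corresponds to forgetting. We could thus mistake a well-stocked cell for a signalling one. Memory researchers separate their routes by offering a "similar" response. We need a second measurement, the cytoplasm.

So no, we couldn't conclude it yet. TGFβ can elevate β-catenin throughout a fibroblast, along with its dephosphorylated "active" form and collagen I, without canonical transcription following. Subtract secondary-only background from both compartments, then divide nucleus by cytoplasm, cell by cell. Run APC knockdown as your positive control, since it raises both nuclear intensity and this ratio. If TGFβ leaves the ratio flat or slightly lower, report accumulation without nuclear enrichment. Laboratories disagree about TGFβ, so check your own cells with a TOP/FOP reporter in the same serum.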